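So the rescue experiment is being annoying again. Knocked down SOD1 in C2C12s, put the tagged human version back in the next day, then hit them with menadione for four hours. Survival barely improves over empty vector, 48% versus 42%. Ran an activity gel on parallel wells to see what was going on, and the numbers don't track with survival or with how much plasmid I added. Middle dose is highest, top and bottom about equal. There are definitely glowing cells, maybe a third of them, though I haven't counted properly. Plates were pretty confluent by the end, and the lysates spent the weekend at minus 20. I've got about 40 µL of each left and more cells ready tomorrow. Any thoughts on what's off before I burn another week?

My best bet is that too few cells are transfected. If a third express the construct, even making those completely resistant would only lift survival from 42% to about 61%. Restoring them to 60% survival would give exactly your 48%, so the rescue could be working, although six points could also be noise.

- Confluence probably makes things worse, since dense C2C12s transfect poorly, start differentiating and respond differently to menadione. Seed so they are still below about 80% at treatment.
- The gel may be misleading you. Clearing saturates easily, and if your tag is EGFP, the fusion can run so close to residual mouse SOD1 that you measure both. The top plasmid dose may also be toxic, so stick with the middle one.
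- The fusion may be poorly expressed or active. Check whether your knockdown sequence matches the human construct, and use a resistant version if so. Plenty of protein with little activity suggests poor copper loading or tag interference.

A weekend at minus 20 is unlikely to matter, as SOD1 is very stable.

Today, measure protein in the lysates and use about 10 µL of each for a blot with an antibody recognizing both species, which checks knockdown and fusion expression together. Use another 15 µL for an activity gel at equal protein, including two twofold dilutions of the middle dose. Image the fluorescence before staining to locate the fusion. If the empty vector lane clears at that position, use SOD1-tdTomato for future activity gels, as it separates better from mouse SOD1 than the EGFP fusion does.

Tomorrow, set up control knockdown plus tag alone, Sod1 knockdown plus tag alone, and Sod1 knockdown plus fusion, each in triplicate with and without menadione. Score survival separately in glowing and dark cells by flow or imaging with a far-red viability dye. Count live cells against the untreated wells, because dying cells detach and lose fluorescence.

If the fusion protects glowing cells better than the tag alone, delivery is your problem, and sorting or lentivirus should fix it. If it doesn't, try untagged SOD1. If the control knockdown also survives at around 45%, there is little to rescue, so sort out the knockdown and menadione dose first.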